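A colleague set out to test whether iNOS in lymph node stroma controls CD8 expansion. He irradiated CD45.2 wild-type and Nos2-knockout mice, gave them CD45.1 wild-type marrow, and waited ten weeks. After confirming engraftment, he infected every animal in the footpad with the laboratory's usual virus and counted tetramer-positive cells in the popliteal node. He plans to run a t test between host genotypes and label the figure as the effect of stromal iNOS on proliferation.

The design cannot yet support that label, chiefly because it has no uninfected chimeras. An inflamed node swells by trapping passing lymphocytes, including the precursors he hopes to follow. Irradiation combined with host iNOS deficiency can disrupt this, lowering specific counts even if losing iNOS favors division. Normal swelling in intact knockouts would not exclude the problem.

I recommend repeating the experiment as follows.

1. Keep both chimera types and add unirradiated mice of both genotypes. If possible, also give both hosts knockout marrow, since knockout-into-knockout animals test whether the intact phenotype survives transplantation.
2. Divide every group into infected and uninfected animals.
3. Pilot the timing so that nodes are taken before effectors depart. Sample blood and spleen later.
4. From the same nodes in each mouse, record total cells, bystander lymphocytes, and specific cell number and frequency.
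5. Before examining specific cells, calculate each group's swelling as infected geometric mean cellularity divided by uninfected geometric mean cellularity. Repeat for bystanders, so dividing responders cannot disguise poor trapping. Fit log counts to group, infection and their interaction, and inspect the interaction's confidence intervals.
6. Read specific counts as expansion only if swelling is comparable. An increase in knockout hosts resembling that in intact knockouts supports suppression by radioresistant cells, including any surviving host leukocytes.

A ratio near one alongside swollen controls leaves the stromal contribution unresolved. Even equal specific counts could conceal opposing effects, and percentages cannot repair unequal priming conditions. He could then try stromal conditional deletion without irradiation, or coculture with fixed cell inputs, which may overstate suppression.

Evidence for the defect is sparse, and impaired vasodilation is only a proposed cause, so his own controls must decide. He should retain the unirradiated comparison even if all nodes swell, because transplantation can alter responses in other ways.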